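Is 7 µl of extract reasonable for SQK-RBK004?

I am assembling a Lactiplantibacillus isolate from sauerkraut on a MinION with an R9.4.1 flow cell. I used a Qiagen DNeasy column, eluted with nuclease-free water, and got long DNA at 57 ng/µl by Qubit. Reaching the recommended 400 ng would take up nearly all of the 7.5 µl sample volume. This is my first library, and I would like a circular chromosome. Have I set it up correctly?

Start by checking what the DNA is dissolved in, since that determines how much you can add. Yours is in water, so go ahead with 7 µl of extract and 0.5 µl of nuclease-free water. That comes to essentially 400 ng.

A large sample volume becomes a concern when the DNA is in Qiagen EZ1 elution buffer. There is an unconfirmed report that exceeding 2 µl of it inhibits rapid library preparation, possibly because it contains sodium azide. With that buffer, you would stop at 2 µl and settle for less DNA. Your column comes from the same manufacturer, but you eluted with the very liquid the protocol uses for topping up. Cutting back would discard about seven tenths of your input for nothing, and there is no buffer to remove with beads.

Follow the standard protocol and collect at least 50× coverage. Whether the chromosome circularises will also depend on your read lengths and its repeats. If Flye leaves it open, give a second assembler a try.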